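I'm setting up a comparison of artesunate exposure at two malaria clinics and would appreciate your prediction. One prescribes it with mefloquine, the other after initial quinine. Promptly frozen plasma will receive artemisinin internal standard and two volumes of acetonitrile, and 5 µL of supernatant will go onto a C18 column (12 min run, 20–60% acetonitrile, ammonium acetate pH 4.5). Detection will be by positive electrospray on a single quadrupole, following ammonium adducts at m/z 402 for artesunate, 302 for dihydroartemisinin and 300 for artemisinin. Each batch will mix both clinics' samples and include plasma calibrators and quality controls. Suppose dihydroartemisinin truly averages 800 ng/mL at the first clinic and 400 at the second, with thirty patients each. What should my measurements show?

The partner drugs deserve attention because they differ by clinic and are absent from the calibrators. Dihydroartemisinin at 400 to 800 ng/mL is about 1.4 to 2.8 µM, so threefold dilution and a 5 µL injection deliver roughly 0.7 to 1.3 ng. Quinine at roughly 10 µg/mL would deliver 17 ng, and mefloquine at 1 to 2 µg/mL about 2 to 3 ng. These amounts are far below column capacity. Their protonated ions, at m/z 325 and 379, are also easily distinguished from 300, 302 and 402.

Ion suppression would require coelution. Quinine is charged at pH 4.5 and should elute well before neutral dihydroartemisinin and artemisinin. Mefloquine may run closer, but a few nanograms spread over a peak of roughly 100 µL gives less than 0.1 µM, against the usual millimolar ammonium. That is unlikely to exhaust droplet charge or disturb adduct formation much. Erasing the difference would require halving the analyte-to-standard response at the mefloquine clinic, whereas even a 15% loss would leave a ratio of 1.7.

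Peroxide breakdown is the other consideration. Haem iron in haemolysed patient plasma can attack these compounds, particularly when acetonitrile denatures haemoglobin, and clean plasma controls would not reveal it. Individual haemolysed samples could be badly affected, but overturning a twofold difference would require large, widespread losses mainly at one clinic. Prompt freezing limits storage losses, and the internal standard partly tracks losses during extraction. Keeping extracts cold and flagging red samples or low internal standard areas is proportionate.

The measurements should therefore show dihydroartemisinin averaging near 800 ng/mL at the first clinic and 400 ng/mL at the second, a ratio of about two, subject to ordinary assay error and patient scatter. Neither mefloquine nor quinine is likely to distort that comparison materially.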